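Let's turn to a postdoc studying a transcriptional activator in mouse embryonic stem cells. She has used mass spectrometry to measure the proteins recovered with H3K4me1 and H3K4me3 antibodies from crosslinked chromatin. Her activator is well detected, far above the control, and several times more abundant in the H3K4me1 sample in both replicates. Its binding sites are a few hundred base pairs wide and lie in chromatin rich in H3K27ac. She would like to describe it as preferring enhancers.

When would we distrust that description? Remember that these pulldowns read the marks on everything a protein occupies. If it spreads for kilobases around repressed promoters, much of its chromatin has little of either methyl mark. That is how Polycomb proteins end up with almost equal scores, and why a slight excess of H3K4me1 can give PRC2 a false enhancer label. We flag those subunits on sight.

Now look at where her activator sits. Its sites are narrow and heavily acetylated, so it is concentrated in active chromatin. There is no broad, repressed territory contributing fragments to the measurement. At active elements, the balance between H3K4me3 and H3K4me1 is a useful guide to whether we are looking at promoters or enhancers.

She should go ahead in the usual way. She averages her replicates, confirms at least fivefold enrichment over the control, and takes the higher score, reporting the ratio with it. H3K4me1 wins comfortably, so the activator prefers enhancers. It may occupy some promoters as well, as many enhancer binders do, and her wording allows for that.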